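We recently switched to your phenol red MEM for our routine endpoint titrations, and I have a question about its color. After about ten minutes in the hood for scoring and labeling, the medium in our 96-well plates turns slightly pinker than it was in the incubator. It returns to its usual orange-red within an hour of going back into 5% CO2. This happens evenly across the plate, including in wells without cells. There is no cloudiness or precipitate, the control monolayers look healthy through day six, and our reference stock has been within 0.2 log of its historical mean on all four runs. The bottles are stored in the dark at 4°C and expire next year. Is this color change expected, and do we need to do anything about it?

Yes, this is expected, and you don't need to change anything. MEM is buffered with bicarbonate, so it loses CO2 in room air, the pH rises a little, and the phenol red turns pinker. The small volumes in a 96-well plate show this within minutes, and it reverses as CO2 dissolves back in.

An even shift that includes the cell-free wells fits that explanation, and your healthy monolayers and steady reference titers show that the assay is unaffected. On busy days, just take out a few plates at a time and keep the lids on, so that the last ones don't sit out much longer than your usual ten minutes.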